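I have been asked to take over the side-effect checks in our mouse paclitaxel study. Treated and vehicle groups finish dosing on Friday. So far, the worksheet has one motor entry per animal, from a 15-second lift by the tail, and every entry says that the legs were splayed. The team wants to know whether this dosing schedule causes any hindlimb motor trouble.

I can't say no yet. Mildly neuropathic mice may splay for a couple of minutes before their legs drift inward, while healthy ones usually stay spread for six. Once I have ethical approval, I'll film each mouse hanging for six unbroken minutes, stopping for distress. From coded videos, I'll measure the angle between the hindlimbs at 1–2 and 4–5 minutes, chiefly comparing the late angle with vehicle controls. Those timings come from one inherited neuropathy, so I'll plot each minute to see whether they suit drug-treated animals.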